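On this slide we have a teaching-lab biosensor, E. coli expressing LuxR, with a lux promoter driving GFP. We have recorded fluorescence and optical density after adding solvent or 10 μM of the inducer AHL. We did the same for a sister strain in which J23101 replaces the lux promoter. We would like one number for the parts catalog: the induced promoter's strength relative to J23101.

Most people would divide induced by induced, but LuxR plus AHL can repress J23101, shrinking the denominator and exaggerating the answer. Use the sister strain's solvent wells instead. Subtract backgrounds, average S = (dF/dt)/OD over exponential growth, and report S(induced sensor)/S(J23101 without AHL), saying which reference you used. The dosed sister culture serves only as a check: one minus its S over the solvent value gives the fraction lost. Do check, because the evidence is limited, and repressed cells can grow perfectly well.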